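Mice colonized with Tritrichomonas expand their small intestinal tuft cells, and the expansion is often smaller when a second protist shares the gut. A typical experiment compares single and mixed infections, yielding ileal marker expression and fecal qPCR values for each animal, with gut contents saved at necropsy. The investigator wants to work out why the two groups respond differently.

Tuft transcripts rise with the resident cecal population. Fecal signal equals that population multiplied by a shedding factor, which can vary. Residents can therefore decline while feces look unchanged. Cecal succinate cannot recover the missing number, since it may stay high anyway, and ileal qPCR is too erratic. Hence, quantify Tritrichomonas ribosomal DNA in cecal contents and fit expression = intercept + slope × log(cecal copies) + group + sex. Invoke suppression or metabolic change only if a group difference survives at comparable burdens. The evidence is limited and correlational, so compare the fit using fecal copies.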